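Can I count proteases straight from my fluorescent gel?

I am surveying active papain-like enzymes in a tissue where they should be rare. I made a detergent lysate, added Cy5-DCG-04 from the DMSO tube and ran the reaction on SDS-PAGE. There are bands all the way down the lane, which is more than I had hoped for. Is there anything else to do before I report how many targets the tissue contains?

Best answer: A straight count would probably be far too high, and could still miss faint proteases. The standard probe is an ethyl ester, and in lysates like yours most of its bands can be nonspecific. Live cells remove the ester, but lysates may not. **Repeat the labelling with the free acid.**

Just before use, combine 1 µl of 1 mM probe in DMSO, 8 µl water and 1 µl of 100 mM NaOH. Leave this in the dark at room temperature for one hour, but no longer, because base can damage the dye and epoxide.

Put your lysate in 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and give a control portion 10 µM E-64 for 30 minutes. Add 0.5 µl of treated probe per 50 µl, label for an hour in darkness, heat in reducing sample buffer, run and scan.

Count only what E-64 blocks. That control exposes background but cannot remove it. Evidence for the acid's advantage is limited and qualitative, so run both forms at equal loads, with and without inhibitor.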